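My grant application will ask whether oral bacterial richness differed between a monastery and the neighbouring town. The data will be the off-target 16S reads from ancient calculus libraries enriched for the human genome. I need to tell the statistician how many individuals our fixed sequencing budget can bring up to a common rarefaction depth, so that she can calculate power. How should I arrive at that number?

My sample size depends on assigned reads. Human capture roughly halves the assignable fraction of calculus 16S reads without lowering the 16S proportion, so shotgun rates could promise her individuals I can't deliver. I'll sequence a few libraries before and after capture, process equal read totals identically, and compare unique assigned reads per million sequenced, counting duplicates in that million. Only a lower yield justifies trying more depth and confirming the gain. Rarefaction depth divided by captured yield gives the millions needed per person, and I'll divide our sequencing allowance by that.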